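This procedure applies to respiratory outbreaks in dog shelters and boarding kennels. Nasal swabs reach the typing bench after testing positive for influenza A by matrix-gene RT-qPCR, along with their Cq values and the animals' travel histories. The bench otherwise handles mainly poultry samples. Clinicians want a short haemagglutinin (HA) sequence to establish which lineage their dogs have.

An HA read arises only when both primers bind the virus's sequence well enough to copy it. Those sites change as lineages evolve in a host, so universal primers validated on birds may miss mammalian samples despite a low matrix Cq.

1. List the lineages plausible for the dogs' origins, such as canine H3N2 and H3N8. Align recent sequences for each separately, because a combined consensus hides their differences.
2. Design one pair per lineage, amplifying about 180–230 bases across the cleavage site. Prioritise close 3′ matches and few degenerate bases, since shortness alone cannot overcome poor binding.
3. Mix the pairs in one-step RT-PCR, starting at 0.2 µM per primer, so one tube covers every candidate.
4. Sequence gel-purified bands and compare with references. Report lineage only, because fine clades need longer reads.
5. Test another segment when a strong sample fails. If it amplifies, review primer fit before repeating.
6. Pilot the pool beside the universal pair on each lineage. The approach rests on limited experience in pigs, and its benefit in dogs needs checking.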